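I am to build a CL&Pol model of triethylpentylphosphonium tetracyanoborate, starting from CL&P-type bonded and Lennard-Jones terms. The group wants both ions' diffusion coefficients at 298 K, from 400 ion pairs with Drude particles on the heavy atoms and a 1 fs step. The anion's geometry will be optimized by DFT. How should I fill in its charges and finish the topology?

Five of this anion's nine atoms lie inside the other four. Anything inferred from a potential sampled around an object is least certain for its interior, because quite different inner arrangements look alike from a distance. Polarizable neighbours, however, react to the field at close range, and could turn a small misassignment into a large change in structure.

Here the uncertain sites are boron and the carbons, and the Drudes do the reacting. That is a plausible, though unproven, explanation for a known failure: with CHELPG charges, these polarizable liquids form anion aggregates and diffuse about four to seven times too slowly. If mine behaves likewise, I would be reporting a fluid salt as a sluggish one, and a sensible nonpolarizable run would give me no warning.

I will therefore use atomic dipole moment corrected Hirshfeld (ADCH) charges, which divide up the electron density directly. I'll export the wavefunction to Multiwfn, take the corrected values, average equivalent atoms and enforce q(B) + 4q(C) + 4q(N) = −1. These go in before the Drudes, so that each core and its Drude sum to the ADCH value.

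Only cation–anion well depths get scaled, which I'll confirm in the generated pair coefficients. Before production, I'll compare the anion–anion radial distribution function with the nonpolarizable one, and both density and diffusion with experiment.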